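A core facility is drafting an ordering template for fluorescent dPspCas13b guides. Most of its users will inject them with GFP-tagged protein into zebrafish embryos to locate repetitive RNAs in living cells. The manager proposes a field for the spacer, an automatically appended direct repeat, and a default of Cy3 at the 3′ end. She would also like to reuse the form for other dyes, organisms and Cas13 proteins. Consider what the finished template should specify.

Question 1. Should the proposed default stay?

No. It places Cy3 on the direct repeat, which abolishes dPspCas13b labeling in zebrafish embryos, so users could reject good spacers. Specify Cy3 on the 5′ spacer end, with optional 2′-O-methyl 3′-phosphorothioate (MS) there too. Both synthetic designs give higher signal-to-noise than unmodified transcribed guides.

Question 2. Can the form simply say "5′" for every protein?

No. It should ask for the ortholog and then identify the spacer end. RfxCas13d has its spacer at the 3′ end, so dRfxCas13d users should get MS there and a reminder to inject more protein, about 7 ng per embryo.

Question 3. How should it handle other dyes or organisms, or dyed guides for other orthologs?

A modified repeat might be tolerated in some of these cases and harmful in others. Users should compare spacer-modified, customary and unmodified guides with one spacer at equal doses, scoring signal-to-noise in the protein channel and verifying spots by single-molecule FISH. Offer that set as a pilot package, and preselect the spacer-modified guide with a native repeat.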